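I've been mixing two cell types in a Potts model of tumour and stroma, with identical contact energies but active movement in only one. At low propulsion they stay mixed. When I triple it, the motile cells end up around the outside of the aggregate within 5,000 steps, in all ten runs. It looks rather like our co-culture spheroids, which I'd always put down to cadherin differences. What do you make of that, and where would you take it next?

It looks like sorting by motility, which is known to occur in models of active and passive mixtures. Ten out of ten makes chance unlikely, so provided the cells stay intact, your model can produce this arrangement without differential adhesion. Cadherins could still be responsible in your spheroids, since both mechanisms predict the same endpoint.

I'd first sweep propulsion and persistence time, measuring the motile fraction in the outer layer. Persistent cells tend to accumulate at boundaries, so if that is the mechanism, shortening persistence should weaken the shell. Start some runs with the motile cells inside and run several times longer to check that they reach the same state. Also confirm that cells stay intact at triple propulsion and that their speeds are realistic. Propelled Potts cells can fragment and slip through neighbours, so count connected pieces per cell. If they are splitting, check that the shell still forms with a connectivity constraint.

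Then add an adhesion difference that favours the motile cells being inside, and find how much it takes to reverse the pattern. That tells you whether motility could compete with a modest cadherin difference.

At the bench, track both types in the spheroid during sorting, because the outer type should be the more motile even while still buried. Then compare reducing its motility, for example by Rac1 knockdown, with knocking down the relevant cadherin. Each can affect the other property, so measure both. Losing the shell when motility falls and cohesion holds would be your most persuasive result.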